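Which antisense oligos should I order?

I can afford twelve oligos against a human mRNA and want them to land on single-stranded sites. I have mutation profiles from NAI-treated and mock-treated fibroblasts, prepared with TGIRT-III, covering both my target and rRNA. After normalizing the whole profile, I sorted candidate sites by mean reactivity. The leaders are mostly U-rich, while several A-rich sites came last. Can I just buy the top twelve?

Rescore every site with its adenines left out before you order. Your reagent and enzyme combination can give adenine the smallest mutation increase of the four bases, although other SHAPE protocols favor it. You may therefore be discarding open sites because of their composition. This pattern is not widely established, so check treated-minus-mock rates by base at rRNA positions known to be unpaired and accessible. If A is faint there too, choose using the other bases, and regard sites with few of those as unresolved.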